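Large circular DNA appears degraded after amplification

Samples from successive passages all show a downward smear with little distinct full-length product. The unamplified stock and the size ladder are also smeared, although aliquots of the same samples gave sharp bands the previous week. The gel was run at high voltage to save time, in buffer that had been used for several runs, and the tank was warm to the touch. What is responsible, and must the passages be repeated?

The gel run is almost certainly responsible, and the passages should not need repeating. The ladder and stock were never amplified, yet both smeared, which points to overheating, exhausted buffer and a field too strong for large DNA.

Rerun the retained aliquots as follows:

- Rinse the tank and cast a fresh 0.5 to 0.7% agarose gel, using fresh buffer throughout.
- Run at 1 to 2 V/cm, keeping the tank cool, and stain afterward.
- Load about 50 to 100 ng with wide-bore tips, alongside the stock and ladder.

If everything still smears, replace the loading dye and water, which could carry nuclease, and use a new ladder aliquot. Only if the controls are sharp and the passages remain smeared should you restart from the last intact passage.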